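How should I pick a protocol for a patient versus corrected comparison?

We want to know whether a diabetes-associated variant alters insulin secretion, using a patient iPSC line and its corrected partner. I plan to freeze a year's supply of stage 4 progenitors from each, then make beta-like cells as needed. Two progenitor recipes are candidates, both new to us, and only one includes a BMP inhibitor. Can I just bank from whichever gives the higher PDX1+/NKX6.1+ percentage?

That could leave you with a full freezer and almost nothing to assay for secretion. Progenitors from at least one recipe without BMP inhibition score well for those markers, yet express intestinal CDX2 and rarely become C-peptide+. If that happened in both lines, you might even blame their shared background.

Pilot both recipes on both lines. When stage 4 finishes, stain PDX1, NKX6.1 and CDX2 together, including definitive endoderm as a negative control. Work out what fraction of the PDX1+/NKX6.1+ cells is CDX2+. There's no accepted pass mark, so also check NEUROD1 and NKX2.2 after three days of induction in sister wells.

If the inhibitor-free recipe shows high co-expression and induces badly, test it with and without 50 ng/mL Noggin throughout stages 2–4. That increases yield where the problem is known, although the benefit may be partial and varies between lines.

Then finish the inductions, because even CDX2-low progenitors can disappoint. Bank both lines using a single recipe, choosing the one that gives enough C-peptide+/NKX6.1+ cells from each for your secretion assays.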